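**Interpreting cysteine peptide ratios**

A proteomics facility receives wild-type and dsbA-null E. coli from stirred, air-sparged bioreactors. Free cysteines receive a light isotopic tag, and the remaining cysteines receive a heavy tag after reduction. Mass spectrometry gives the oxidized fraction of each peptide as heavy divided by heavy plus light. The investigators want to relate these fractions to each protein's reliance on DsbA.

First, add cultures of both strains grown in completely filled, sealed screw-cap tubes, keeping the reactors as the aerobic pair. The reason follows from a mass balance.

Let a stable protein have total amount P and reduced amount R. Growth at rate μ supplies reduced protein, and oxidation at rate k removes it:

dR/dt = μP − kR

Balanced growth requires dR/dt = μR, so:

R/P = μ/(μ + k) = h/(h + T)

Here h is the oxidation half-time and T is the doubling time. DsbA makes h tiny. Yet if background oxidation in air gives h = T/20, even the mutant is about 95% oxidized. Matching the sparging cannot widen that gap, whereas restricting oxygen can by lengthening h.

Therefore, inoculate thinly, harvest during growth, and quench in cold 10% TCA immediately after opening. Divide wild-type by mutant oxidized fraction within each condition, and pursue reproducible ratios of at least 1.5.

Direct air oxidation is an inferred mechanism, and sealing also alters growth. Check that the gap widens for OmpA peptides, and report dependence by condition.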